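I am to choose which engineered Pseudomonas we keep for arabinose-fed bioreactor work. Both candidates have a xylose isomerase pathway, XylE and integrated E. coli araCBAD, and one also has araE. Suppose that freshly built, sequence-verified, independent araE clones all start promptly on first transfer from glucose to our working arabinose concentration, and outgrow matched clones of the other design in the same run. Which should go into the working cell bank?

Lag and growth rate are separate features of a curve, and a good final density can hide a bad start. That matters in P. taiwanensis with a XylE-containing xylose isomerase pathway, where araE produces long delays on arabinose, scattered across clones, even as one copy behind its own promoter. There, araCBAD alone gets rid of the wait. The outcome isn't the same in every lab, so the choice has to rest on a matched comparison in my host.

Here I would have exactly that comparison, on the right sugar at the right concentration. Every araE clone starts promptly, and they do better than those lacking it. Could I be looking at mutants that have inactivated the gene? I would expect those to take over late and at different times, which doesn't fit immediate growth of independent, verified clones on their first exposure.

Removing the transporter would therefore throw away a real benefit. I'll keep araE, freeze stocks of the verified clones, and proceed to the bioreactor.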